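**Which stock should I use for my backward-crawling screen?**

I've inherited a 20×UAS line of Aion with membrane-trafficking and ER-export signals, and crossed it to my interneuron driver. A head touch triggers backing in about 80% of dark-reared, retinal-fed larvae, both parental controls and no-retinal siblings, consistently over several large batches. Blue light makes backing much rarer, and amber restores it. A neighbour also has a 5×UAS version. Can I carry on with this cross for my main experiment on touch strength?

**Best answer**

Keep your current cross and start the experiment. A weaker vector is the usual starting point for trafficking-enhanced silencers because they need less expression, and an excess can impair behaviour before any activating light. That would appear as abnormal backing in your dark-reared, retinal-fed larvae. Yours back up as often as the parental and no-retinal controls, so this driver and line do not have that problem in your assay. You also have inhibition and recovery. Switching stocks would gain you nothing, so proceed with your normal controls alongside.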